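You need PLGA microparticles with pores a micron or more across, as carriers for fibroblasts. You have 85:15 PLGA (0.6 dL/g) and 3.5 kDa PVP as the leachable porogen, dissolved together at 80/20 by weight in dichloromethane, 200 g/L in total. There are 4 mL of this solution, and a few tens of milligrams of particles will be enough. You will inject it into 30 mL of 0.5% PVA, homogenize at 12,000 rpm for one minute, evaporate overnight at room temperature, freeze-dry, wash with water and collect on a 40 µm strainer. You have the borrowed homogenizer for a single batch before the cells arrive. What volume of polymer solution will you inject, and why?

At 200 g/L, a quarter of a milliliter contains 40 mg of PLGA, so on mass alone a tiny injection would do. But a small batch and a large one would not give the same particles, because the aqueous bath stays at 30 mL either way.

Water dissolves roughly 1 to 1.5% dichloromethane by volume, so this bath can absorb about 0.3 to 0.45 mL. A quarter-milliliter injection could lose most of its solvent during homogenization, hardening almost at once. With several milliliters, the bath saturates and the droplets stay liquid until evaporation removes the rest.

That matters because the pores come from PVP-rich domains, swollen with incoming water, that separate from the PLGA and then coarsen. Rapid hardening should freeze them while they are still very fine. Some delay should help, but does more delay keep helping? The domains can grow only while the PVP stays inside, and a 3.5 kDa water-soluble polymer has every opportunity to enter the bath. A long wait for evaporation might leave solid PLGA beads. I should therefore allow for pore size peaking at an intermediate volume.

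This account is a hypothesis, and neither the position nor the sharpness of the peak follows from the numbers given. Those have had to be measured experimentally. The useful ratio tends to be about 2 to 2.5% of the bath, only a little above saturation, and particles tend toward dense from roughly 3% upward. That guidance is thinly supported, and comparing neighboring ratios under SEM is how I would confirm it with more homogenizer time.

For 30 mL, this means 0.6 to 0.75 mL. Using more to improve the yield would put the pores at risk.

I will inject 0.65 mL, containing 104 mg of PLGA, because it should give the best chance of micron pores with enough material. I will measure the volume with a glass syringe, since the margin is small, and image the retained particles before use. I am moderately confident.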